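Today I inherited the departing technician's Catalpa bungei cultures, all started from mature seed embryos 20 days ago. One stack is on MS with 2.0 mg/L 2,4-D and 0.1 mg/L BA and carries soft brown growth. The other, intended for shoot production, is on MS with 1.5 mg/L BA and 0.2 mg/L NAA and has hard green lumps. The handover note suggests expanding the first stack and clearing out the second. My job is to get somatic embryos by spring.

The hard green lumps marked for disposal are the promising tissue. In this species, they can give rise to embryogenic callus after further transfers. The note follows the usual faith in 2,4-D, but with mature embryos and so little BA, I expect that brown growth to die on subculture.

I will rescue the green, compact pieces onto DKW plus 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, with 16 hours of light at about 50 µmol/m²/s. Whatever turns yellow-green, probably just under half, then goes to 1.5-strength MS plus 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. I must remember that switch, since tissue left on DKW is unlikely to become embryogenic.

Even then, only around a sixth may convert in 20 days. I had better start more embryos in the dark on the second stack's recipe, which should give green callus a bit more than half the time. This route is not established across genotypes, so I will confirm embryos from our seed before promising numbers.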